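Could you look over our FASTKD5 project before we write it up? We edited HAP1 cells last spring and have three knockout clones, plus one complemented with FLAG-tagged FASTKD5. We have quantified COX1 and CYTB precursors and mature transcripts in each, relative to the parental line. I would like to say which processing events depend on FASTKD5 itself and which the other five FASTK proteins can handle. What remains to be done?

Your ratios come from three things together: the edit, whatever the parent already lacked, and whatever changed in response. Complementation cannot uncover a gap shared by all your lines. HAP1 sometimes expresses no detectable FASTKD2, leaving nothing there to knock out and making a FASTKD5 clone deficient in two members. Reports are mixed, so find out what your culture does.

1. Give priority to profiling all six members in the parent by RT-PCR and western blot. Include positive controls, with 143B for FASTKD2. Probe total extract and a mitochondrial preparation, normalizing to a mitochondrial protein.

2. Should FASTKD2 be missing, disclose that and exclude it from your compensation claims. Whether it affects your phenotype is unknown. To test this, add it to parent and knockouts and look for a smaller defect.

3. Profile the clones and complemented line for increases and decreases. FASTKD5 loss can reduce FASTKD3, MRPP1 and ELAC2, so some processing defects may be secondary. Complementation should normalize these proteins.

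4. Test suspected overlap with single and double mutants, one transcript at a time, and label newly made mitochondrial proteins before claiming functional loss.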